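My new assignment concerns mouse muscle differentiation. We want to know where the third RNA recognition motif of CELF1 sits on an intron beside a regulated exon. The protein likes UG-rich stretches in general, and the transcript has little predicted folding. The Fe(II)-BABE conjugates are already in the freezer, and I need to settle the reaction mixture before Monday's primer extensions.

What will keep CELF1 off all the passable sites in this intron? In a nucleus, other proteins would be sitting there. In clean buffer nothing is, so stray cutting could bury the contact I want.

That argues for putting some competitors back, even though extract quenches radicals. I'll supplement heated, snap-cooled RNA (0.1 µM) with splicing-competent nuclear extract to 9%, ATP to 1 mM and creatine phosphate to 20 mM. Conjugate goes in at about ten times the RNA, 0.9 and 1.2 µM, since it now has rivals. Binding takes 30–45 minutes at 30°C. Once chilled, samples get 5 mM fresh ascorbic acid and 0.025% peroxide for 10 minutes on ice.

My reference will be mock-conjugated cysteine-free CELF1 in identical extract. I'm looking for normalized bands at least twice as intense as that reference, which vanish when I mutate the motif's binding surface.

Competition is only the likely explanation, and I can't assume the benefit carries over to CELF1. Titrating with and without extract will show which mixture gives the best repeatable contrast.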